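Dear student,

Two samples can meet identical conditions and behave differently because they arrived by different routes. Physiology takes time to reset.

Consider yeast treated with azide, which slows the motion of particles within them. Added straight to a growing culture, it acts strongly, probably by acidifying the cells. After a rinse in sugar-free medium, the same dose does much less, and that protection is unexplained.

Or consider wheat breeders, who freeze leaves and measure their fluorescence to rank hardiness. Late-winter leaves give a better ranking than newly hardened ones, perhaps because natural frosts alter their membranes. Neither the dose nor the freezer setting tells the whole story, which brings me to your proposal.

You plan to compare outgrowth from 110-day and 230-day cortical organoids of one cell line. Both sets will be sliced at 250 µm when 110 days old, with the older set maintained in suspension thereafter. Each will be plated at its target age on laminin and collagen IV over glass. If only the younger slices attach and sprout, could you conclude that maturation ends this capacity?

Your groups reach the glass by different routes as well. Time afloat corresponds to the rinse or the frosts, and one group gets four months of it while the other gets none. Unlike the breeders, you stand to lose by waiting, since even days of floating can prevent attachment. The cut surface may heal, though this is untested. You would be crediting age with a failure that storage could explain, and fresh slices can sprout at around 240 days.

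Keep each set intact until its target age. Cut, allow 1–3 hours of recovery, and plate in the same session. The older organoids will probably have more necrosis, but the core tends to fall out, so include rings with healthy rims. Score attachment at two days, and then compare outgrowth among attached slices at about four.

Yours warmly.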